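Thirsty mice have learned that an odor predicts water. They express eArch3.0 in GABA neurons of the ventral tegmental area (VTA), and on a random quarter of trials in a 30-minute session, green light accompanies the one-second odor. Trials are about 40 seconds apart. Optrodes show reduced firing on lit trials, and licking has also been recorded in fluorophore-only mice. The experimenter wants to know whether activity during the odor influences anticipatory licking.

Question 1. When would the choice of opsin threaten an experiment on these neurons?

Answer. It becomes a concern when cell bodies must stay inhibited under continuous light for minutes. Suppression by eArch3.0 can dwindle within one minute, making a real contribution look absent. In that case eNpHR3.0 at about 10 mW is the better starting point, since it can last 30 minutes. This difference is lightly documented and not seen consistently across labs, so confirm it by recording throughout your own exposure.

Question 2. Does this half-hour session raise that concern?

Answer. It does not. Each exposure lasts one second and is followed by a long dark interval, so there is no prolonged pumping. Arch suits such brief inhibition, and the optrodes show it working during the very period of interest.

Question 3. How should the experimenter proceed?

Answer. She should keep eArch3.0 and analyze the data normally. For each mouse, she subtracts mean anticipatory licking on unlit trials from that on lit trials. She then compares those differences between opsin and control groups, treating each animal as one observation.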